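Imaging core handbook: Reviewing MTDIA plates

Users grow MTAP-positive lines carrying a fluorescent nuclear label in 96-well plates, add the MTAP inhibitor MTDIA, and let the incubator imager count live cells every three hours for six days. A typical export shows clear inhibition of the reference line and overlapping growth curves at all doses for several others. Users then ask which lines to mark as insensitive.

Mark none of them yet. Frequent imaging cannot detect a response that begins after the last frame, and these lines may have nanomolar IC50s by day 12.

1. Reserve the imager for 12 days or longer, because the reference line's speed does not predict theirs.
2. Lay out a wide dose range from about 1 nM against 0, 10 and 20 µM methylthioadenosine (MTA), including drug-free wells for each. Supplementation offsets MTA lost from cells.
3. Exchange medium, drug and MTA every 48 hours to maintain exposure.
4. Passage into larger wells every four days, logging the fraction transferred, because confluent controls conceal inhibition.
5. At days 4, 8 and 12, divide whole-well live counts by the cumulative fraction carried forward, then by the corresponding corrected MTA-only count. Read the IC50 at 0.5, and record its day and MTA level, since both affect it.
6. Rerun discordant plates and keep imaging while IC50s fall, as the schedule derives from only a few prostate lines.
7. Mark a line insensitive only if its curves overlap for the complete course.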